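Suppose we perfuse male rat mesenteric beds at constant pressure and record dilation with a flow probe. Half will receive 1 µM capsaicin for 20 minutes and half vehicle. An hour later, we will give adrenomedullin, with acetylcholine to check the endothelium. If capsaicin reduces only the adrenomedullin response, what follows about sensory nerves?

Write acetylcholine dilation schematically as nitric oxide (NO) + prostanoid + hyperpolarization. Capsaicin releases calcitonin gene-related peptide from nerves, nearly eliminating the first term within an hour. The second rises, so the sum looks normal. An NO-dependent dilator could therefore appear neural.

To isolate NO, remove the prostanoid with 10 µM indomethacin (15 minutes, then maintained) and hyperpolarization with 70 mM KCl replacing sodium. Give 100 nM acetylcholine for one minute, comparing capsaicin with time-matched vehicle. If dilation is preserved, proceed. If it falls, confirm without capsaicin, using phenol denervation, before crediting nerves.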